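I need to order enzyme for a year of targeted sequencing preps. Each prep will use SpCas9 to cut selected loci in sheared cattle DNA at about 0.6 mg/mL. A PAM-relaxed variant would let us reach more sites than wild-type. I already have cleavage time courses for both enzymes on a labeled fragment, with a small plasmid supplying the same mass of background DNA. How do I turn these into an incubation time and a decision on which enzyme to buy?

The usual calculation takes the rate constant in plasmid and allows 3/k for 95% cleavage. It assumes that equal masses of DNA inhibit equally and that the reaction runs to completion, and both assumptions can fail here. In this much sheared genomic DNA, wild-type can rise almost as quickly as in plasmid but plateau with most target intact. A relaxed variant may give no detectable product. Hold the order until you have measured yield in your own material.

1. Determine each enzyme's active fraction from the endpoint of an equimolar reaction with target. It may be half or less, leaving less spare enzyme than you think.
2. Set up separate series of cattle DNA and plasmid at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Shear the cattle DNA exactly as you will in production. This step matters most.
3. Premix each dose with 10 nM labeled target, then start with 100 nM ribonucleoprotein.
4. Quench samples from a few seconds to about two hours. When nothing appears, lower the DNA dose before trying longer times.
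5. Fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), where Y is cleaved target over total target. Use one phase if the second is unclear. Keep amplitudes free, never rescale to the endpoint, and list flat curves as detection limits. Compare rates at a dose where both enzymes work.
6. Repeat with another guide, and run a gel shift with catalytically inactive enzyme. Lower target occupancy supports sequestration by the background.

Choose an enzyme and DNA loading whose measured yield in cattle DNA meets your requirement, then read the incubation time from that curve. You may need more dilute preps, which could change the quantity you order.

The evidence for this gap is narrow, resting on one plasmid and sheared salmon sperm DNA, and its cause is unresolved. Let your own titration set the numbers, and repeat it if you switch to intact DNA.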